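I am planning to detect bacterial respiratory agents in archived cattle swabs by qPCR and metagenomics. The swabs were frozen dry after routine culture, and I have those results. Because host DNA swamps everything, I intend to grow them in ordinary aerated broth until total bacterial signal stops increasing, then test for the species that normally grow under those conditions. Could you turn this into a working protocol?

Make two changes: keep fastidious species on the panel until you have tested them, and time the harvest by individual targets. *Histophilus somni* can multiply from such swabs despite its textbook dependence on CO₂ and supplements. Like *Pasteurella multocida*, it tends to peak around 14 hours, whereas *Mannheimia haemolytica* levels off near 8 and total 16S near 10.

Begin with known-positive and known-negative swabs. Give each head its own 14 mL of brain heart infusion with 1% glucose, and stir vigorously at 35°C beneath an air-permeable seal. Spin down 1 mL initially, then every two hours from 8 to 16 or later. Run species-specific and 16S qPCR on equal amounts of DNA.

Graph each species by culture status so that negatives cannot mask an uncommon target. Use the hour when the targets are jointly highest in positives and distinct from negatives. These curves matter because the expected timings are only preliminary.

Validate detection cutoffs on separate swabs, and do not infer original abundance. Test for *Mycoplasma bovis* another way, since it enriches poorly here.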